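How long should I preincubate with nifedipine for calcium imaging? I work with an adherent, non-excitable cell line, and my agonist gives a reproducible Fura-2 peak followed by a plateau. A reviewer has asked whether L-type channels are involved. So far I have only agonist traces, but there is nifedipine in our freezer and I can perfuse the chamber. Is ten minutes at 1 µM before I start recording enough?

The standard routine of preincubating, taking a baseline and adding agonist has a blind spot, which is that you never see what nifedipine does alone. It can push Ca²⁺ up in lung fibroblasts and some other non-excitable cells at your concentration. Your "baseline" may then be a drug response, or the stores may be partly spent, and the agonist looks inhibited without any channel being blocked. This is sparsely documented and the mechanism is unsettled, but you can easily check your line.

**Find out whether there is anything to block.** Switch to about 50 mM KCl, swapping out equimolar NaCl, and afterwards confirm that the agonist works. Much weaker potassium may not depolarise enough. Responsive cells that ignore strong depolarisation are unlikely to use L-type channels, which largely answers your reviewer.

**Record the entire incubation.** This is the main change to your plan. Image a new coverslip for two minutes without drug and continue through five to ten minutes in 1 µM nifedipine. Do likewise with vehicle. Keep the reservoir dark and limit UV to a brief ratio pair every 5–10 seconds to preserve the drug.

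**Measure from the drug-free level.** Compute ΔR = R − R₀ per cell, with R the background-corrected 340/380 ratio and R₀ its pre-drug average. Trust an increase if it stands clear of vehicle and noise, and 340 goes up while 380 goes down.

**Let that trace decide the next run.** If it is level, add agonist without removing nifedipine, and compare peak and plateau against same-day vehicle, with n as the number of coverslips. If it rises, nifedipine cannot answer your question, and no subtraction will undo its effects on the cells. Pair depolarisation with a chemically unrelated blocker, again tried alone first.

Report L-type involvement only when an otherwise silent blocker reduces both depolarisation-evoked entry and the agonist signal. If that fails, probe store-operated and TRP entry by withdrawing and re-adding Ca²⁺.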